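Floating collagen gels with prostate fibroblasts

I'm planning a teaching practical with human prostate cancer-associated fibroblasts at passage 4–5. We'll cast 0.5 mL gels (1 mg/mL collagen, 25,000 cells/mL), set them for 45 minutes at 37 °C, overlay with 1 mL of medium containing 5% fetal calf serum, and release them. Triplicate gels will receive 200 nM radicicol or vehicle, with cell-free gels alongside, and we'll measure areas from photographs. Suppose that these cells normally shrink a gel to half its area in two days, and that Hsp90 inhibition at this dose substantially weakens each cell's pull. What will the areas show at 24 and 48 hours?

Let's follow one of the 12,500 fibroblasts in a gel. It spends the first 45 minutes rounded up while collagen sets around it. Then medium arrives and the gel floats free. Over the next several hours, the cell spreads, grips fibrils and starts drawing them in. With so few cells, visible shrinkage builds gradually over the two days.

Does the drug act in time? Radicicol is small and should diffuse through a gel two or three millimetres thick within a few hours. The cell then loses Hsp90-dependent signalling proteins over further hours. We might therefore get some normal pulling at first, but most compaction is still to come when inhibition takes hold. We should make the dose up for the full 1.5 mL, since 200 nM in the overlay alone becomes about 133 nM.

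Next we should ask whether our cell is still alive when we take the photograph, because dead cells would also leave a large gel. To mimic a substantial loss of pull, a sizeable fraction would have to die early. Yet this cell has serum and matrix attachment, and it receives a modest dose that is more likely to slow it than kill it. Reduced division should also contribute little, as fibroblasts divide slowly in floating collagen. A live/dead stain at 48 hours would let students check this, but we have little reason to expect death to dominate.

So we expect the radicicol gels to stay visibly larger than the vehicle gels at both times. As rough estimates, vehicle gels will be at 65–75% of their starting area at 24 hours and about 50% at 48 hours, while treated gels will be at 85–95% and 75–90%, respectively. Cell-free gels should stay near 100%. The gap should be clearest at 48 hours and will mainly reflect weaker contraction.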